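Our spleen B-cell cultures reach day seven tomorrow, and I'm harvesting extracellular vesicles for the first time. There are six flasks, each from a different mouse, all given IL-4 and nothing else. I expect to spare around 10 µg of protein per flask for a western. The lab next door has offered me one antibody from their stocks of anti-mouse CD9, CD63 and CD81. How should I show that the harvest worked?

Borrow the CD9 antibody. With IL-4 as the sole stimulus, it is the only one of those three you can count on for a vesicle band. CD81 needs LPS in the culture to blot strongly, and CD63 needs LPS together with IL-4, so a negative result with either would say little about your harvest.

Run your aliquots unreduced and look at 22–27 kDa for a signal clearly stronger than that from cell-free medium harvested the same way. This behaviour isn't widely documented, so test one flask before committing the remaining five.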